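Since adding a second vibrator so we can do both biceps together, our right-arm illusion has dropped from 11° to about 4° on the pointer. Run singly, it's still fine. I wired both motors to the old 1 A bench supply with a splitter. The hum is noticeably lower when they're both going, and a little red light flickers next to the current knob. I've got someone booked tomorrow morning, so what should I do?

Give each motor its own supply, or use one with a higher current rating. Your 1 A supply is almost certainly hitting its current limit, which is what the red light indicates. The voltage then sags and both motors slow down, giving the lower hum and a weaker stimulus to the spindles.

To confirm it, watch the voltage as you switch on the second motor. If it drops as the light comes on, you have your answer. Check the current knob too, since it may be set below 1 A. Measure each motor's draw alone while strapped on, and if the total is comfortably under 1 A, turning up the limit may be all you need.

Otherwise, borrow a second supply today, or one rated for at least twice the combined running current to allow for startup. A 3 to 5 A unit will probably do. Keep your usual voltage and run separate leads to each motor. Turning up the voltage won't overcome a current limit and could overdrive a motor running alone.

Before tomorrow, strap both vibrators on a colleague and check that each holds its usual frequency, within a few hertz, alone and together. A phone spectrum app held near each motor is good enough, although an accelerometer is better. If they still slow with the light off, replace the splitter and check the connections. Then try a few pointer trials. With the forearms parallel, a reduction of 2 to 3° may remain with matched vibration, because input from the left arm also affects where the right is felt to be. Keep the left arm's posture fixed, and counterbalance single and bilateral trials.

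If you can't sort out the power in time, run only the single-arm conditions, or rebook if you need the comparison within one session. Flag the bilateral data collected so far for repeating, since the stimulus wasn't comparable.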